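Picture a fifty-base-pair DNA fork with a protein stuck on one strand. You ask whether a helicase can get past, and you see reduced unwinding. But load the helicase before attaching the protein, and unwinding recovers. The trouble was probably getting on, which your assay also demanded.

Now picture a nuclease cutting near a dispensable chromosome end in fission yeast. You score cutting by cell death, but the cells acquire a new end and live, so an excellent enzyme looks useless. Each assay has a second condition hidden in it.

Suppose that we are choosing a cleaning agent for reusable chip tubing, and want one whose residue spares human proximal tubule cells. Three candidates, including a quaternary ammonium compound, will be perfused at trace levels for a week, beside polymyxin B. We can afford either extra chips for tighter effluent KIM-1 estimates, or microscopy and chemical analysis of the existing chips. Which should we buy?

Ask what else must happen before that marker appears, because whatever fails the second condition will look inactive. The helicase had to load, the yeast had to die, and our injured cells have to express and shed KIM-1. We could select a damaging cleaner and put it into every later experiment.

The evidence is limited, but benzalkonium can kill these cells at a tenth of a concentration that still leaves KIM-1 flat. Polymyxin B raises it regardless, so that control certifies nothing about our cleaners, and replication cannot supply a missing response.

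Take the second option. Count dead cells and total nuclei in at least three random regions per tubule, at every dose. Measure each agent and its metabolites in inlet medium, effluent and lysates. Accept a cleaner only when the cells demonstrably received it and stayed viable.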